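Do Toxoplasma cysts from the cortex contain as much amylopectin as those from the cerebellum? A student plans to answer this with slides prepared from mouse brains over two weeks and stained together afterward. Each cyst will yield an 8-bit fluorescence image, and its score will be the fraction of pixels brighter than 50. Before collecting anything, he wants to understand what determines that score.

Model a pixel's periodic acid–Schiff intensity as I = b + cA, where b is background, A is local amylopectin and c is the signal obtained per unit after processing. The pixel counts when I exceeds 50, which requires A > (50 − b)/c.

As c falls, a pixel needs more amylopectin to count. A shared reduction preserves the order of intensities but lowers the scores, while unequal reductions can create a regional difference. Preparation must therefore keep c both high and uniform.

Methanol fixation with storage at −20 °C seems sensible because alcohol retains soluble glycogen. However, amylopectin granules resist dissolving anyway, and that treatment effectively lowers c.

It follows that he should fix every slide for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline, then keep it in that buffer, without fixative, at 4 °C. Staining, exposure and threshold must match across regions.

Neither the size nor the mechanism of methanol dimming is established, so no correction factor permits pooling fixations. Stability in buffer is also an assumption, which he can test by staining portions of one preparation early and late.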